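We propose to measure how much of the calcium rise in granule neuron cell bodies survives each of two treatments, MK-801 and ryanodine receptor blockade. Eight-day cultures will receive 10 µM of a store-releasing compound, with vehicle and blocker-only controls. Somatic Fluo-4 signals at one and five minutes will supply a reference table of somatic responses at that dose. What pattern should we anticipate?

Review. If the somatic rise comes from stores, expect effective store blockade to remove most of it and MK-801 to change little.

I considered whether reading both treatments in one compartment makes their agreement deceptive. It does when a conclusion extends to places that neither test observes. This same pattern can accompany substantial NMDA receptor influx, probably in neurites, and so cannot exclude influx into the neuron as a whole.

The proposed table, however, describes cell bodies at one dose, which is exactly what will be observed. Any calcium that enters elsewhere and affects the soma is already reflected in the trace, and any that doesn't is outside the quantity sought. Somatic regions are sufficient. I recommend proceeding as written, subtracting the matched controls and tabulating the surviving response at both times.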